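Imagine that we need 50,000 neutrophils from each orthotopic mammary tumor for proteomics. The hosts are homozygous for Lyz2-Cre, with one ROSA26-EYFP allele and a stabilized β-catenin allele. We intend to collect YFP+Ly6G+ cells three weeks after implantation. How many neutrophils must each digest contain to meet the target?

Only labeled cells are collected, so yield equals N × f × r, for N neutrophils, labeled fraction f and sort recovery r. In one such mammary model, f is near 0.2, compared with about 0.5 for tumor monocytes and macrophages. Lung values mislead, being higher for neutrophils and almost 1 for alveolar macrophages. At 0.2, we need 250,000/r neutrophils. Because f varies by lab, measure it among CD11b+Ly6G+ cells in about three mice, against Cre-negative tumor background. Dropping the YFP requirement removes f altogether, so we will sort on surface markers.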